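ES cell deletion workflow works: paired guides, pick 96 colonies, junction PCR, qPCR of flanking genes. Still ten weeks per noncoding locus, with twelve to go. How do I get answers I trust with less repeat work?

I'd screen all twelve as bulk edited populations and make clones only for the hits. Deliver paired guides as Cas9 RNPs, using two independent pairs per locus, three replicate transfections and a neutral deletion control. After five to seven days, measure deletion frequency by ddPCR and flanking expression by qPCR. Pools also average out the clonal variation that drives repeat work.

The catch is dilution: with half the alleles deleted, a 50% cis effect appears as 25%. Where editing is poor or subtle effects matter, use F1 hybrid cells and allele-specific expression in heterozygous clones, so the intact allele is your internal control. CRISPRi is another quick screen if already established, but can mislead near promoters.

Clone hits in parallel, keeping three each, and check copy number and inversions, which deletion junction PCR misses. Before calling a hit lost regulation, compare mutant and control stranded RNA-seq coverage through both neighbours. Deleting a terminator on either strand can let a surviving promoter transcribe into a neighbour and shift its qPCR signal.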